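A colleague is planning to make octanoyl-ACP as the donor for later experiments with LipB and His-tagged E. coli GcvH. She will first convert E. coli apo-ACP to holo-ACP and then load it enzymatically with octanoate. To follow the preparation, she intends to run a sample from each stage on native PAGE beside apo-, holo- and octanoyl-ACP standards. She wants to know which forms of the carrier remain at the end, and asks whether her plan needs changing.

Adding an octanoyl group makes His-tagged E. coli GcvH run visibly faster on 12% SDS-PAGE, even though it gains only 126 Da. That makes an SDS gel the convenient choice whenever the task is to tell modified GcvH from its apo form.

The samples in this plan, however, are the three forms of ACP, and GcvH will not enter the work until later. Native PAGE is the better method for distinguishing apo-, holo- and octanoyl-ACP, so she has chosen correctly. Her standards also cover everything she needs to identify, namely the starting material, the intermediate and the finished donor.

She should run the native gel as planned and assign each carrier band by the standard it matches. Remaining apo-ACP would mean that the first conversion was incomplete, while remaining holo-ACP would mean that loading was incomplete. In either case she should repeat or extend the step concerned. If the final sample matches the octanoyl-ACP standard, she can purify it and use it as her donor.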